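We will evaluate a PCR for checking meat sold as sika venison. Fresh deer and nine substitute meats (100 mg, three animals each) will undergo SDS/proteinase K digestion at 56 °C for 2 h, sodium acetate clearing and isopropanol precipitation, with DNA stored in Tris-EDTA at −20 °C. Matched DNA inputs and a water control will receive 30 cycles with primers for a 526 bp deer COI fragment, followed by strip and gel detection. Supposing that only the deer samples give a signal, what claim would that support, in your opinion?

The obvious reading is that the primers recognise the deer COI sequence and do not amplify the nine substitutes. Three animals per species make an individual oddity unlikely, the clean water control argues against reagent contamination, and the gel confirms that the strip signal corresponds to a product of the expected size.

That reading would be undone if the substitute DNA were too fragmented to support a 526 bp product, since those samples would then be negative whatever the primers did. However, proteinase K digestion and isopropanol precipitation of fresh meat typically give fragments many kilobases long, and DNA is stable in Tris-EDTA at −20 °C. Mitochondrial COI is also present in many copies per cell, so even considerable breakage would leave abundant intact template. Losing a target this short takes severe damage, such as that from canning or advanced decay. Moreover, the deer samples went through the same extraction and storage and amplified at matched input. Degradation would have to ruin all 27 substitute extracts while sparing every deer extract, and nothing in the procedure would do that.

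The straightforward reading therefore holds. The result would support the claim that, for fresh meat at this DNA input and 30 cycles, the assay specifically distinguishes the deer tested from these nine substitute meats, by both strip and gel.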